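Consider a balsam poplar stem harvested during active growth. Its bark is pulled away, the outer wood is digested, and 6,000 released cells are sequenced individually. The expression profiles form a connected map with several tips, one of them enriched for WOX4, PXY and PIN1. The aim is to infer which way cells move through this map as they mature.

Most people would place the root at the enriched tip. Yet a marker's maximum only ranks the cells that were captured. Bark separates near the cambium and takes most initials along. Rays stay behind and transcribe the same genes, so they can inherit the maximum. Rooting there makes their destination look like their source. Hybridizing a few probes can repeat the error, since rays traverse the newest wood.

It follows that identity needs evidence independent of those markers. Anatomy provides it, because rays, vessels and fibers are recognizable under a microscope. Isolate each by laser microdissection and sequence it. Correlate each cluster with each reference over the whole transcriptome, count genes upregulated in both, and assign identity where the two measures concur.

These cell types are products of differentiation, so paths must lead toward them. Follow their genes backward to propose distinct ray and fusiform origins.

How often the reversal occurs is unknown, and laboratories' findings are mixed. Test your inferred order against expression in serial tangential sections, where wall genes should rise as vessels and fibers develop.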